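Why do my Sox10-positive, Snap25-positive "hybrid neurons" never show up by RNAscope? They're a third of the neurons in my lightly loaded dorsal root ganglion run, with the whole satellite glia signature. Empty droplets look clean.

They are almost certainly neurons with satellite glia still attached. Satellite cells wrap each soma tightly and often survive dissociation in place, so both enter one droplet. Light loading only reduces chance doublets, and clean empty droplets argue against ambient RNA. A complete glial signature on top of a neuronal one is just what attached cells would produce, so your RNAscope is probably right.

The quickest check is to look at the suspension. Let some freshly dissociated cells settle on a coated coverslip, fix them, and stain for TUBB3 and FABP7 with DAPI. I'd expect small glial nuclei or patches of glial cytoplasm stuck to many neurons. In your existing data, check whether the hybrids span the usual sensory subtypes and lack genes of their own compared with both neurons and glia. Don't rely on UMI counts or doublet scores, because a small glial cell adds little RNA to a large neuron.

For this dataset, I'd keep them as neurons and flag the contamination, since dropping a third could skew subtype proportions. Exclude glia-specific genes from the variable features, recluster, and see whether they rejoin their subtypes. For differential expression, check that glial content is balanced between conditions and confirm your hits in the clean neurons. Ambient correction won't reliably remove RNA from attached cells.

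Next time, try papain followed by collagenase and dispase, with gentle trituration and a BSA cushion to clear debris. Expect only partial improvement, as stripping glia harder also kills large neurons. If you need cleaner neuronal profiles, use nuclei sorted for singlets and NeuN, accepting fewer transcripts per cell.

If you revisit the RNAscope images, score single confocal planes, because projections can put the thin glial rim over a neuron and mimic coexpression. Provided Sox10 labels that rim and Snap25 labels the soma, both probes are working and there is no need to repeat it.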